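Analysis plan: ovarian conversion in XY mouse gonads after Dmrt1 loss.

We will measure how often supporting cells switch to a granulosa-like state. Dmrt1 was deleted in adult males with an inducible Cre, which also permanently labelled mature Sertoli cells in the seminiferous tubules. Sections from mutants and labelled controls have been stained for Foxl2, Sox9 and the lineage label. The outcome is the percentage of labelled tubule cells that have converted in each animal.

We will use the standard count: 100 × labelled Foxl2-positive, Sox9-negative cells / all labelled tubule cells, scored blind and compared with animals as replicates.

Such counts mislead in sex-reversing fetal gonads when expanded supporting-like cells acquire Foxl2 and are mistaken for granulosa cells. That situation calls for Pax8 staining and transcriptomic confirmation. Here, every scored cell was marked as a mature Sertoli cell in an adult tubule, so the fetal population cannot account for the signal. The existing stains therefore answer our question, and no Pax8 correction is planned.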